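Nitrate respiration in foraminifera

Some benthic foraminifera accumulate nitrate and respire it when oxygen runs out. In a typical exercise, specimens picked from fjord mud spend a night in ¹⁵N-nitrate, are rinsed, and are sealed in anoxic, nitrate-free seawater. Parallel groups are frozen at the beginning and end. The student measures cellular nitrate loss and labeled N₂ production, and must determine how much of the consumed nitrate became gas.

First establish how much of the starting store was labeled. Nitrate acquired in the mud survives rinsing, and its consumption registers as nitrate loss without supplying excess ¹⁵N.

In at least three time-zero extracts, measure f = ¹⁵N-nitrate / total nitrate. Provided f stays constant, calculate:

Gas yield = increase in (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × stored nitrate consumed).

If the store is half labeled, omitting f makes complete denitrification look like 50% conversion. Search for another sink only if a shortfall survives this correction.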